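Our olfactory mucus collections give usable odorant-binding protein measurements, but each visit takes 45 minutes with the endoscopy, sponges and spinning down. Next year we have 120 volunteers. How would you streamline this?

If you report odorant-binding protein relative to total protein, pilot a head-down lavage, which needs no endoscope. With the volunteer kneeling, forehead on the floor, instill 1 mL of 37 °C saline into one nostril. After one minute, have them stand, catch the drainage and snap freeze it. Though dilute, it can be richer in olfactory secretions per unit protein, probably because saline pools deep in the cleft. An upright rinse may not do this.

That is uncertain for your target, so try both methods in opposite nostrils in six to eight people. Switch if lavage matches or beats the sponge's target-to-protein ratio, relative to a respiratory mucus sponge.

If you need undiluted mucus or comparability with earlier samples, keep your placement and dwell time. Time five visits, then aim for 20 to 25 minutes.

- Complete screening, questionnaires and study information beforehand, with a reminder to reschedule for colds.
- Prepare barcoded kits with precut sponges and preweighed spin tubes.
- Stagger volunteers across two chairs, sampling both sides together if you use both.
- Have an assistant keep capped sponges on ice and spin batches at your current settings within an hour, then freeze single-use aliquots at −80 °C.
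- Arrange enough endoscopes to cover reprocessing.

At eight volunteers per half day, you would need 15 sessions, plus two or three for rebookings. Before starting, compare immediate and delayed spinning in six to eight people, alternating which side waits. If you have no assistant, test freezing the sponges whole in the same way. Anterior swabs suit only questions about general nasal secretions.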